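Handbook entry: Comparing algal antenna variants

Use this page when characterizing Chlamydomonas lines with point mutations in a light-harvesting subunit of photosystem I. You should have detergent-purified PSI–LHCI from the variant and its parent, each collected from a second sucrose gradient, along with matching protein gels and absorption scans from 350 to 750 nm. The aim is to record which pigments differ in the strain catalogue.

1. Calculate variant minus parent from chlorophyll-normalized scans, but withhold interpretation. Unequal amounts of loose carotenoid can outlast two gradients and resemble a mutation effect at 350–520 nm.
2. Rerun both preparations together on fresh sucrose gradients to shed that pigment. Keep the detergent mild to protect integral pigments.
3. Rescan the corresponding bands and overlay both differences. A vanished carotenoid feature with an unchanged red signal indicates carryover.
4. Catalogue only persistent features as candidate integral changes. Keep both scans, because this check is unproven in algae and could remove real, weakly bound pigments.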